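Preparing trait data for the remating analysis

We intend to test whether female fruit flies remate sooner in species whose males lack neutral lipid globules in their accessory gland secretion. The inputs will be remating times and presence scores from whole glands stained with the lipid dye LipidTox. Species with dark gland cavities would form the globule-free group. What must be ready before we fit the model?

Keep dark species coded as unknown until you have stained opened glands.

1. Puncture glands before staining. *Drosophila willistoni* globules stain after puncturing but are easily missed otherwise, and any similar species would join the wrong group.
2. Process a known positive alongside, to expose staining failures.
3. Confirm by bright-field that contents remain, since emptied glands also look dark.
4. Retest negatives with LysoTracker Deep Red on other opened glands, to catch dye-specific failure.
5. Code LipidTox-stained globules as present, reserve the negative group for double negatives passing steps 2 and 3, and repeat the rest.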